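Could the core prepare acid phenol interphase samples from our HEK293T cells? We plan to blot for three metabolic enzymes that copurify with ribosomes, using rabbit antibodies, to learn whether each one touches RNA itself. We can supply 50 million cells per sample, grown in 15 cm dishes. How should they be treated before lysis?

Your signal will depend on how many molecules get tethered before a harsh extraction, and inefficient tethering leaves real partners behind. That is probably why UV recovers much less protein here than 0.1% formaldehyde, which we favour for discovery from scarce material.

You, however, have already chosen your candidates and are asking about direct contact. Formaldehyde could retain an enzyme through a neighbouring ribosomal protein, so its stronger band would leave your question open. UV joins protein to RNA only where they touch.

We will therefore irradiate as usual, at 254 nm and 400 mJ/cm², perform three separations and release the proteins with RNase, including the customary uncrosslinked and no-RNase controls.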